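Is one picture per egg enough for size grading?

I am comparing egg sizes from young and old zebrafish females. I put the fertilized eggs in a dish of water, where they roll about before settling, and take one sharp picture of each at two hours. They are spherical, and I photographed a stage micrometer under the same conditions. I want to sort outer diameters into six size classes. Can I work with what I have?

Calibrate against your micrometer image, then measure each egg's outer diameter in the picture you already have. Divide the known micrometer distance by its length in pixels, and multiply each pixel diameter by that factor. Use the same edge of the chorion throughout, and assign your six classes as planned.

One picture can be too few for something elongated, such as a larva or a tusk. If it tips toward the lens, its apparent length falls with the cosine of the tilt. That is easy to miss in a lone still and sends specimens into smaller classes. In that case you would compare frames for the most side-on view, or merge classes and acknowledge the low bias.

Your eggs are spheres, however, and a sphere shows the same diameter whichever way it rolls. There is no better orientation to search for, and tilt gives you no reason to merge classes. Summarize the sizes for each mother, then compare the young and old groups with females as your replicates.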